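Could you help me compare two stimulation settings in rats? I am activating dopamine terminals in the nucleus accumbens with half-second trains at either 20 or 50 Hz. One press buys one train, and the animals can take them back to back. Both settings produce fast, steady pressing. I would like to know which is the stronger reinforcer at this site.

The standard comparison is presses per session on your current schedule, but it can end up measuring how fast a rat can move. Unequal rewards may both reach that limit.

Remove any training cues, then make the lever ineffective for 1 s from the end of each train, while still logging presses. In mice, such a pause can separate brief VTA trains that otherwise look alike. Give one frequency per session, with pauses of 0, 1, 3, 10 and 0 s in ten-minute blocks. Look for recovery at the end. Analyze square-root counts from the second half of each block for a within-rat interaction between frequency and pause.

Treat this as calibration, since findings are mixed across labs and your species and target differ. Some mice slow sharply at 3 s, but gradually trained rats can keep going at 20 s. Go longer if both settings remain near baseline, and shorter if both die away.

Also pilot random ratios of 5–10. With 1 s trains, rats can respond weakly for 20 Hz and strongly for 50 Hz on these. That evidence concerns frequency, so it suits your question, but steep ratios can wipe out responding.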